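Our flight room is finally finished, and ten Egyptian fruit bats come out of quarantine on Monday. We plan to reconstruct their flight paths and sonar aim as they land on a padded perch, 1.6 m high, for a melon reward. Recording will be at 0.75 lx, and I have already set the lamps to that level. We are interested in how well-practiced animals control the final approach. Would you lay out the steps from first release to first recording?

Turn the lamps up before Monday. Inexperienced bats started at 0.75 lx may not learn the perch's location, and you should expect few or none to qualify within roughly a hundred trials apiece. Bats that already know the location can perform well at that level. The likeliest reason is that they learn the room through vision, which has a longer range than their clicks, and draw on memory afterward.

1. Set about 28 lx. Secure the perch where it will stay, and mark the spot precisely. A displacement of 15 cm can matter little in the light yet make about half of dim trials fail.
2. Hang melon in closed mesh containers around the room to control for scent. Allow free flight until the bats discover the accessible reward.
3. Run lit trials from assorted release sites, with a three-minute break after landings. Each bat must reach 80% success on two days in a row.
4. Go down to 0.75 lx without rearranging anything, and require the same performance again. Give each individual as long as it needs, since those with little lit experience may adjust more slowly.
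5. Record only from bats that have passed both stages. For one that gets stuck, extra lit sessions or smaller dimming steps are reasonable but untried options.

Treat an eventual landing after several approaches as a success, and keep a separate column for direct ones. Trained animals circle more in dim light and still miss about one trial in five.

Because you care about approach control, check the contribution of memory. Move the perch for no more than one mid-session trial daily, and see whether paths or clicks point to its former position.

This advice has a narrow evidence base, and prolonged dim training might also work, so keep individual learning curves. Your results will not address learning without sight, and 0.75 lx may leave some vision available.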